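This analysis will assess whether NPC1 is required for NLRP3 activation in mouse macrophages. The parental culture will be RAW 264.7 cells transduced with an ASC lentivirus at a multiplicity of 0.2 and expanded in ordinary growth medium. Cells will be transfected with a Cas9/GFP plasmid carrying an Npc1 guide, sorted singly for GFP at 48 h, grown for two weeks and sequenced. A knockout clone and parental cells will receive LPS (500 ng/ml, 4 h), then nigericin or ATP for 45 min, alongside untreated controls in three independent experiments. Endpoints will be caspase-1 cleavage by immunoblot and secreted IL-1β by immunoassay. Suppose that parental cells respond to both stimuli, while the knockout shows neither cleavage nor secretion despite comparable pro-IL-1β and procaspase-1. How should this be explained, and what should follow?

I see normal pro-IL-1β and procaspase-1, so priming worked, but neither tells me whether the inflammasome can assemble. That requires ASC, which RAW 264.7 cells lack unless it is supplied. Working backwards, a multiplicity of 0.2 transduces about 18% of cells, and no selection followed. The GFP sort selects for the Cas9 plasmid only. Any single clone therefore has roughly an 82% chance of never having received ASC.

The parental mixture would still respond through its ASC-positive minority, while such a clone would show exactly this complete failure with both stimuli, whatever its Npc1 genotype. Sequencing and repeat experiments would all look fine. I could also imagine an off-target edit or other clonal quirk, but one that abolishes the response is far less likely than four in five.

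My reading is that the clone most probably lacks ASC, and the result does not establish a requirement for NPC1. I would first blot the clone and parent for ASC. If it is absent, I would restore it and expect the response to return if NPC1 is dispensable. I would then remake the knockout in a verified ASC-positive line, compare several clones with control-guide clones at matched ASC levels, and require NPC1 re-expression to reverse any defect.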